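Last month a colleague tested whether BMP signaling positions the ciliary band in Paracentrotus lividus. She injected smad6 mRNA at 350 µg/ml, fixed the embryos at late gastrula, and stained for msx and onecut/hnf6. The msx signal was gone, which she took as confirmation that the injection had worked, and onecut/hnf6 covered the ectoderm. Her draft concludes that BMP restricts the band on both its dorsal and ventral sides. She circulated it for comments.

The ventral half of this conclusion is unsupported. Smad6 acts as a selective BMP inhibitor only below about 180 µg/ml in this species. Beyond about 220 µg/ml, it also suppresses the response to Nodal, which signals through related Smads. Ectoderm appears to adopt a ciliary band-like identity unless Nodal prevents it ventrally or BMP2/4 prevents it dorsally. Uniform onecut/hnf6 at 350 µg/ml is therefore what losing both would produce. The msx control cannot separate the explanations, since BMP2/4 expression itself depends on Nodal.

I recommend the following repeat.

1. Inject the same preparation at 90, 130, 170, 240 and 350 µg/ml, keeping the volume steady. The two limits are qualitative and only about 20 percent apart, so she needs to locate the transition with her own RNA and needles.
2. Include BMP2/4 or Alk3/6 morphants, which keep ventral markers, and Nodal morphants, which lose ventral and dorsal markers.
3. Fix part of every group at swimming blastula, just after chordin comes on, and stain for it. This is the decisive addition, because chordin responds directly to Nodal.
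4. Stain the remainder at gastrula for msx, foxA and onecut/hnf6. Earlier onecut/hnf6 is broad even in normal embryos. Keep using in situ hybridization, as gut foxA could conceal its ectodermal loss in whole-embryo qPCR. Disregard leftover dorsal staining at the vegetal edge of the ectoderm.
5. Draw conclusions about BMP from a dose that removes msx and leaves chordin intact, after checking that it matches the BMP pathway morphants.

I would expect that dose to expand onecut/hnf6 on the dorsal side alone. If 350 µg/ml removes chordin and ectodermal foxA, her existing images should be described as consistent with inhibition of both pathways. That wording matters because these stains report Nodal's targets and do not measure its signaling directly.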